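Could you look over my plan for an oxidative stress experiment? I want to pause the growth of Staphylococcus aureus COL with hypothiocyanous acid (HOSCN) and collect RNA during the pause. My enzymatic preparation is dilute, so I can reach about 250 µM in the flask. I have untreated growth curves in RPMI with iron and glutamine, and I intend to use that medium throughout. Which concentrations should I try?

The usual approach is to choose RPMI because it has little reduced thiol to consume the oxidant, but composition predicts the wrong result here. COL is more sensitive to HOSCN in LB. Your maximum dose will probably do little to growth in RPMI, whereas 135–250 µM in LB should give a recoverable delay of one to two hours.

Switch to LB, grow three independent cultures to OD540 0.5, and split them. Add fresh, quantified, enzyme-free HOSCN at 0, 95, 135, 175, and 250 µM, matching volumes with buffer. Follow OD for four hours and choose a delay that outlasts your sampling time. About 175 µM suits a 30-minute harvest. Confirm that viable counts have not dropped below pretreatment counts and that the HOSCN reductase gene *merA* is induced.

The medium difference is unexplained, and the evidence covers only this strain. If you need RPMI, first test your top dose in both media using one batch. Inhibition only in LB implicates the medium, while none in either means you should check the stock.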